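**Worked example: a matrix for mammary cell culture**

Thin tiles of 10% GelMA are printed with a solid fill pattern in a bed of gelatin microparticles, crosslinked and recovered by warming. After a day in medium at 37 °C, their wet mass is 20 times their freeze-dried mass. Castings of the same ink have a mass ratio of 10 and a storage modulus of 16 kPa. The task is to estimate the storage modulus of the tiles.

Begin with the fabrication route. For GelMA made this way, a first approximation is printed G′ ≈ cast G′/f, where f is about 15–20. The tiles are thus on the order of 1 kPa, and perhaps below it.

The swelling figures invite a different calculation. Doubled swelling halves the polymer concentration, and squaring that half predicts 4 kPa. However, this treats the tile as a uniformly diluted network. A bath print is probably riddled with cavities left by melted particles, regardless of its fill pattern, and may also cure less completely. Twofold swelling can therefore accompany a stiffness loss well beyond tenfold.

The value of f is tentative and should not be carried over to other inks or baths. To establish it, compare recovered tiles from about three separate printing sessions with castings of the same solution. Use 8 mm specimens and sandpaper-lined parallel plates, oscillating at 0.1 rad/s and 1% strain at 37 °C. Divide the cast modulus by the printed modulus, and repeat after any change of lot, supplier or bath.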